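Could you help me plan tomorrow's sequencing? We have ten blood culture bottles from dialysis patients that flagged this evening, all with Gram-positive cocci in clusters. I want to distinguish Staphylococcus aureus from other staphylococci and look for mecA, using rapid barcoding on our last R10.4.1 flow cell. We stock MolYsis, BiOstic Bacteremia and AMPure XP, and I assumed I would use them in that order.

Leave the MolYsis on the shelf. After growth in the bottle, human DNA is normally the minority, so eliminating it would improve bacterial output only about 1.6 times. It can also give impure extracts that wreck pores even after bead cleaning.

1. In the morning, take 1–1.5 mL of each broth directly into the standard BiOstic protocol, which includes inhibitor removal. Add no earlier spins or washes.
2. Quantify by fluorometry. Require A260/230 of at least 2.2 and A260/280 of at least 1.8. Otherwise, clean with 1.8× AMPure XP, recheck and omit persistent failures.
3. Barcode 200 ng per sample, include a blank and keep adaptive sampling off.
4. Subtract human reads during analysis. Expect species within about an hour.
5. For mecA, collect 25× coverage, or about 70 Mb per organism, which takes roughly 7–8 hours.

These purity limits are rules of thumb, and the evidence that depletion causes harm is limited, so monitor pore activity and your human fraction. Confirm the findings by routine identification and phenotypic susceptibility testing.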